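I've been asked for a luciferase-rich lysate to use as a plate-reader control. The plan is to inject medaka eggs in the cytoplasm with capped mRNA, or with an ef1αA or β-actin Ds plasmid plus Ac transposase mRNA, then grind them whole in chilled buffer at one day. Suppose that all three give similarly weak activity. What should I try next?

Those three attempts would really be one procedure applied to three different things. Each has its own best conditions, so a shared default may hold one far below its ceiling. Cell conversion has this problem: the medium used to turn fibroblasts into neurons yields few dopamine-type cells from glial progenitors, which do much better in another base without the chemical cocktail.

What I'd never have varied is where the needle goes. Cytoplasm suits expression in the embryo, whereas I'm collecting the entire egg. I could wrongly blame all three constructs and give up.

In medaka, promoter and site interact. Yolk injection gives ef1αA about 3.5 times the activity, while β-actin and mRNA gain little or nothing. Expression in the layer surrounding the yolk may explain this, though that's unproven. So next I'd put 2–4 nL of 10 ng/µL ef1αA plasmid with 100 ng/µL Ac mRNA into one-cell yolk. I'd inject a quarter more eggs, since fewer survive, and harvest after a day at 28°C.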